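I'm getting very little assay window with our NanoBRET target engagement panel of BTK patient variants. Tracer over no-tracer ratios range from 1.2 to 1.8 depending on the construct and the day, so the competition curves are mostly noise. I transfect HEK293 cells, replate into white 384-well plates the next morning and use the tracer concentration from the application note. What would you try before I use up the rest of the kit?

I'd spend one small plate on a tracer titration, using wild type and your best and worst variants. The recommended concentration was chosen for wild type, and BTK variants can bind tracer much more weakly. Try eight twofold steps down from about 2 µM, with and without 10 to 20 µM unlabeled competitor, plus no-tracer wells. Choose a competitor the variant still binds, since C481S, T474I and L528W each affect different inhibitors.

If wild type looks good and only variants are poor, affinity is the likely problem. Use tracer at or just below each variant's apparent EC50, which also makes the IC50s more comparable.

If wild type is poor too, suspect expression next, because excess donor can leave much of the protein without tracer. Compare 1:10 and 1:100 dilutions of BTK plasmid in carrier DNA, keeping total DNA constant. Allow 20 to 24 hours of expression, then plate about 8,000 cells per well in phenol red-free Opti-MEM and incubate with tracer for 2 hours at 37 °C. Check raw donor counts too, as unstable variants may instead be too dim and need more DNA.

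The daily variation could be tracer sticking or precipitating. Make a 100X stock in DMSO, dilute it in the supplied tracer buffer, and mix thoroughly because it's viscous. Use nonbinding plates for freshly suspended cells. Also confirm that you're using a 450 nm donor filter and a 600 or 610 nm long-pass acceptor filter, including the extracellular NanoLuc inhibitor, and reading within about 10 minutes without saturating the detector.

I'd resume competition curves once the window is reproducibly above about 2, moving marginal constructs to 96-well plates. Any variant that stays flat despite good donor signal probably needs another tracer or a tracer-free assay such as CETSA.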